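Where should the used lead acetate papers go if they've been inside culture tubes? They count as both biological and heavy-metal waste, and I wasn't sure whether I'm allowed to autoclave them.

Put them in the hazardous chemical waste as lead-contaminated solids, after disinfecting them chemically. Don't autoclave them unless your safety office specifically approves it, because autoclaving does nothing to remove the lead and can contaminate the chamber and drain. Keep them out of biohazard bags and sharps bins too, since those usually go for autoclaving or incineration.

For ordinary bacteria that don't form spores, I'd lift the strips out with forceps, at the containment level you use for the cultures, and drop them into a screw-cap polyethylene jar with just enough 70% ethanol to cover them. Thirty minutes is a reasonable soak, and overnight is fine. Have the whole jar collected, liquid included, because lead acetate leaches out of the paper. Label it with lead acetate, lead sulfide, ethanol and the organism, and mark it toxic and flammable. Blackened and unchanged strips both go in.

Ethanol won't kill spores, so for Bacillus or Clostridium, or for anything needing more than routine containment, keep the strips sealed and have your biosafety officer choose the treatment. Don't add bleach, which reacts with ethanol and complicates disposal, or acid, which can release H₂S from the blackened paper.

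If a strip hung above the medium without touching it, the tube and culture can normally be autoclaved as usual once it is out. Wipe the rim where the paper rested and put the wipe in the jar, along with any plug that held the strip. If it fell in or was wetted by the broth, disinfect that culture chemically and collect it as liquid lead waste. If some have already been autoclaved, they are still lead waste, and you should tell whoever looks after the autoclave.

Local rules on mixed waste vary, so email this procedure to your safety office before the first pickup. Next time, cut the strips short enough to stay well clear of the broth, and one small jar should last for months.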